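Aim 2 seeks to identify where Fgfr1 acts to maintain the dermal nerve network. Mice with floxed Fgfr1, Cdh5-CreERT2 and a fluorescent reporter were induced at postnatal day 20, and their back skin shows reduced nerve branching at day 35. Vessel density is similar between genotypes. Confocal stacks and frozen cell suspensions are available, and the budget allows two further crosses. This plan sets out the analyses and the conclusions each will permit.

The existing cross will support only a requirement in Cdh5-expressing cells. An endothelial assignment would be premature because perineurial cells also express VE-cadherin and undergo recombination. Receptor loss there can affect branching, although support is thin and does not predict the direction for Fgfr1.

We will first confirm reporter labeling of CD31-negative bundle sheaths in individual optical sections. Suspensions will be gated on the reporter, and Fgfr1 expression and deletion will be assessed in each recovered population. Perineurium will be defined by Krt19, Slc2a1, Itgb4 and Perp in the absence of Pecam1.

If both candidates lose Fgfr1, attribution will rest on the two new crosses. One will use Krt19-CreERT, and the other an endothelial driver that we have verified leaves perineurium unlabeled. For the Krt19 cross, the endpoint will be branch points per reporter-positive nerve structure, scored blind and summarized per mouse. Controls will carry the reporter and match in hair cycle stage. Follicle morphology and cycling will be checked because follicles also recombine.

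Reduced branching in either cross will support a role for that compartment. An unchanged Krt19 result will remain inconclusive, given its sparse recombination.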